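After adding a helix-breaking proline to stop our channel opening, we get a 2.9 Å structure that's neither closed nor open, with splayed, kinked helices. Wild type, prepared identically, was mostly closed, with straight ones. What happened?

Most likely the proline created a conformation of its own. It removes a backbone hydrogen bond and crowds the preceding turn in every state, so if the closed channel needs that helix straight, you have destabilized the state you meant to keep. Repeated around an oligomer, one kink can splay the whole bundle. Straight helices in identically prepared wild type point to the mutation as the cause.

It could instead have trapped a real intermediate or inactivated state, but that needs independent evidence. A processing artifact is less likely at 2.9 Å, although imposed symmetry can hide a mixture of asymmetric shapes.

Start by superposing the structures on an unaffected domain. A kink at the proline or within about a turn before it, with lost packing nearby, favors direct distortion. Then refine both datasets in C1 and run focused classification without alignment on the pore, using symmetry expansion and perhaps four to eight classes. Look especially at the wild-type particles that weren't closed. A matching splayed class, found without using the mutant as a reference, would support a natural state, though its absence wouldn't exclude a rare one.

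Next, record currents alongside a surface expression measurement, and make alanine at the same position. If alanine looks like wild type, blame the proline's backbone effect rather than the lost side chain. A silent proline mutant alone proves little, because a broken channel is silent too.

To hold the channel closed, I'd revert the proline and strengthen contacts in your closed structure. Try a few cysteine pairs with beta carbons about 4 to 5 Å apart that separate on opening, and check that reducing agent restores activity. A closed-state inhibitor, removal of the activating ligand or a known mutation favoring closure may be easier if available. If you only need the closed structure, more wild-type data is the shortest route. Meanwhile, describe this one as a mutant conformation without placing it on the gating pathway.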